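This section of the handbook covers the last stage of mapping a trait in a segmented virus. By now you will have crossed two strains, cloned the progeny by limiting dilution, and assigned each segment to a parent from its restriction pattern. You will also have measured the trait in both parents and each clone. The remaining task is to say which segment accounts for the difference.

A cloned stock with a tidy digest pattern can hold substantial amounts of both parents' versions of a segment, as well as unseen mutations. Matching patterns to traits therefore overstates certainty. Frequencies are poorly established, so check your own stocks.

1. Above all, sequence every segment of the assayed passage and both parental stocks. Inspect raw reads for both alleles at several distinguishing sites, because a consensus hides minorities.
2. Genotype known parental blends, because detection limits vary by segment.
3. For additive readouts, calculate the hidden proportion needed: f = (observed − low)/(high − low). Use linear parental values and the observation's lower confidence bound. Exclude mixture only when f clearly exceeds your limit. Regrowth or saturation lets rarer populations dominate.
4. Always plaque-purify afresh, then retype and reassay several subclones, because disagreement points to a mixture.
5. Record departures from the parental sequences, and compare independent crosses and the reciprocal genotype, because subclones inherit their founder's mutations.
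6. Keep the assignment provisional until the trait tracks the segment across verified clones.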